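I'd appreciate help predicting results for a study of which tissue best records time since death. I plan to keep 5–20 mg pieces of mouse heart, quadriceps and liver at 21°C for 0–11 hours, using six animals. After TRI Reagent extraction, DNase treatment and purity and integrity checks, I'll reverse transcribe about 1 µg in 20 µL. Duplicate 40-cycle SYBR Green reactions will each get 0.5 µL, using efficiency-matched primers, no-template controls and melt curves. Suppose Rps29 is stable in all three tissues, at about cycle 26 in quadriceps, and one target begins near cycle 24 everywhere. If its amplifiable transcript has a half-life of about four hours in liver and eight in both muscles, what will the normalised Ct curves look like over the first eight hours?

With efficient amplification, each halving of the target adds one cycle. A stable reference leaves that slope intact, so the question is whether anything could flatten it unnoticed.

If the curves came out falsely shallow despite clean controls, residual genomic DNA would be a candidate. No-template wells cannot reveal it, purity ratios barely distinguish it from RNA, and an intronless genomic product or processed pseudogene can share the cDNA melt peak. It would supply a constant floor beneath the decaying signal.

That floor would have to be fairly high. Each well receives about 25 ng of RNA equivalent, and the target moves only from cycle 24 to about 26. DNA amplifying at cycle 28 would reduce the liver shift from two cycles to about 1.75, while DNA at cycle 32 would cost only about 0.02 cycle. Even 1% DNA by mass would supply only roughly 100 copies of a single-copy locus, typically appearing around cycle 30 or later. TRI extraction followed by DNase should leave considerably less. Rps29 pseudogenes could contribute more, but a constant contribution to a stable reference would shift the curve without changing its slope. A few wells without reverse transcriptase would confirm this cheaply, though meaningful masking is unlikely.

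The normalised values, taken as target Ct minus Rps29 Ct, should therefore rise approximately linearly, by 0.25 cycle per hour in liver and 0.125 in heart and quadriceps. Liver will gain about one cycle at four hours and two at eight, leaving 25% of the starting transcript. Both muscles will gain about half a cycle and then one, leaving 50%. Quadriceps will run from about −2 to −1, while the other starting values depend on their Rps29 levels. Once referred to time zero, the muscle curves should overlap, with liver twice as steep.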